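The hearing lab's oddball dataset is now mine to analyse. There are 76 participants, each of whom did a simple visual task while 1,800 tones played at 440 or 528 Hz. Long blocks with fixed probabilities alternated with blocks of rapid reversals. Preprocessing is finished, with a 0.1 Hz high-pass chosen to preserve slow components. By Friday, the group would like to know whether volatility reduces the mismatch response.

Like most people, I would start by demanding five identical tones before any trial, to ensure a firm prediction. I would get around 55 trials in each of four cells, which sounds respectable. But I am testing a difference between differences, with standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count. That is about twice the error of the overall mismatch, for a smaller effect, and leftover drift inflates σ. I could get a beautiful mismatch wave alongside a false negative.

So my primary rule, written down today, will require only two predecessors in every block. A pitch change after two or more identical tones is a deviant, and the third tone of a run is a standard. I expect about twice the trials and 30% less error, and I will verify the counts from our logs.

This advice comes from one paradigm in young men, so I will also run five. A similar but less precise estimate would point to low power. Finally, I will match preceding run lengths across phases to see whether local repetition explains any effect.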